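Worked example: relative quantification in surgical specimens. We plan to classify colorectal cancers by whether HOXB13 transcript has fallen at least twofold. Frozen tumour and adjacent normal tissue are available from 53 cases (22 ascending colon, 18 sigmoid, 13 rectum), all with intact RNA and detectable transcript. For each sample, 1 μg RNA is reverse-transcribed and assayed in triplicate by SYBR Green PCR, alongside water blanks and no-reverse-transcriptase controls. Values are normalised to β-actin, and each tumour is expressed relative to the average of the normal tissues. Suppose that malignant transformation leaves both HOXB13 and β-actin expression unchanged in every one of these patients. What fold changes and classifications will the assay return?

With expression unchanged, we might expect every fold change to be near 1. That requires a shared normal baseline, however, and HOXB13 is a posterior patterning gene, expressed strongly in the rectum and distal colon but weakly in the ascending colon.

Take illustrative levels of 1, 10 and 20 for ascending colon, sigmoid and rectum. The pooled mean is about 8.7, giving fold changes of roughly 0.11, 1.1 and 2.3. Averaging Ct values instead still leaves ascending tumours near 0.2.

The assay will therefore falsely classify many or all of the 22 ascending cancers as reduced, while distal cancers mostly appear unchanged or raised. Comparing each tumour with its own adjacent normal tissue restores values near 1.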